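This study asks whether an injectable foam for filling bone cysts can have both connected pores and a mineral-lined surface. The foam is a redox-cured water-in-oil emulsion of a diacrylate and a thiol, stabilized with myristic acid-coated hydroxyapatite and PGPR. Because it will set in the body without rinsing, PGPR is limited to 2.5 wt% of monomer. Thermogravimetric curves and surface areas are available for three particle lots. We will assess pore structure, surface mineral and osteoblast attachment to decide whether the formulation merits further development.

A hasty screen could reject a workable composition because of how it was mixed. PGPR premixed with particles can prevent a stable emulsion, while a low dose added after all the water can leave closed pores. Our primary condition therefore introduces it just before the last water portion, when particles are presumably anchored and fresh interface is still to be created.

1. We will calculate coating coverage as fractional mass loss at 200–600 °C divided by the product of the acid's molar mass and the particles' specific surface area. Lots must fall within 17–38 µmol/m², measure about 50 nm, and be sieved.
2. Initiator and 8.5 wt% particles will be dispersed in surfactant-free monomers of about 6–7 cP, using a centrifugal mixer at 2,500 rpm for 2.5 minutes.
3. PGPR will be diluted separately with an equal mass of thiol, counted toward the formulation.
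4. Aqueous calcium chloride at 1% w/v, making up about 68% of total volume, will be divided into three portions.
5. The first two will each be shaken in by hand in 25-second bursts, because centrifugal mixing may not emulsify this system.
6. We will add the diluted PGPR, then the third portion, shake until uniform, and cure.
7. Fractured samples will be scored by electron microscopy for windows between pores, since emulsion stability does not establish openness. Alizarin red will confirm surface mineral, and cells will be tested on unextracted foam.

The timing rests on qualitative evidence from one system, and findings elsewhere are mixed. We will therefore prepare matched batches with PGPR added first and last, recording failed emulsions as outcomes.

Only then will we vary each stabilizer separately. Fewer particles should open pores at some cost to attachment, while less PGPR should give larger but less connected pores. We will advance the most open formulation that the cells tolerate.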